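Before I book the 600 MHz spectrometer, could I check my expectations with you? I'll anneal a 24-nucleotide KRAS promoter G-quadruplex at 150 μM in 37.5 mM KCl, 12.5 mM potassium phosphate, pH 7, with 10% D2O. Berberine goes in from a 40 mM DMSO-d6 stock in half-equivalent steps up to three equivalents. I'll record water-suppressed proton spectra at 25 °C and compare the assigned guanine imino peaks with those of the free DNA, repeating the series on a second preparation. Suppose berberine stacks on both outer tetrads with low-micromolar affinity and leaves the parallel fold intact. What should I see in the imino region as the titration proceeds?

If both preparations agreed and I still misread this titration, what would they have shared? My first thought is DMSO, which rises with berberine and is absent from the free DNA reference. Three equivalents is 450 μM, so a 40 mM stock contributes about 1.1% DMSO. Disrupting a parallel quadruplex in more than 50 mM potassium would take far more. I would expect solvent shifts of roughly a hundredth or two of a ppm at most, against tenths of a ppm from stacking. The dilution is equally trivial, and one DMSO-only spectrum would confirm this.

The other shared step is following peaks from their free positions. With low-micromolar affinity and rapid association, I estimate dissociation rates of roughly hundreds per second. A shift of 0.3 ppm is 180 Hz on your instrument, so intermediate exchange is quite plausible. Peaks could broaden or fade midway, which I might mistake for unfolding or aggregation. Your endpoint should resolve that, though. There are 300 μM of sites, leaving about 150 μM berberine free at three equivalents, so a dissociation constant of a few micromolar gives over 95% occupancy.

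I therefore expect you to start with twelve tetrad imino resonances between about 10.5 and 12 ppm. From half an equivalent to around one and a half, many should broaden and shift, possibly with separate free and bound signals for the slowest-exchanging sites. Between two and three equivalents, they should sharpen and settle into one set of about twelve peaks, allowing for overlap. Most will lie upfield of their starting positions, with the two outer tetrads generally moving most, by roughly 0.2 to 0.6 ppm, and the central tetrad less. I would book the time and include a NOESY at the endpoint to reassign peaks that cross or disappear along the way.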